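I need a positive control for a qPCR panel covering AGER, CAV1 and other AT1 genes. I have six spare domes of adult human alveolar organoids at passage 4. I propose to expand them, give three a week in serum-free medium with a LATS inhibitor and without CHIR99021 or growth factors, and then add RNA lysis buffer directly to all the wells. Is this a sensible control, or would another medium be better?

It is sensible, and I would use exactly that medium. The recipe gives people trouble when they need living single cells afterward, because the organoids stay small, develop vacuoles and can be difficult to break up without damage. For that kind of work, the inhibitor is added to complete expansion medium.

You are putting lysis buffer straight onto the domes, so no cell has to survive dissociation. What you need is a strong AT1 signal, and withdrawal plus inhibitor provides it. It also abolishes SFTPC staining, whereas keeping the supplements leaves a mixed culture that includes SFTPC-positive cells.

Expand for about 10 days, make the switch, and feed every 2–4 days through the treatment week. Keep your other three domes in ordinary expansion medium as the baseline. Since the treated organoids will be smaller, measure the RNA and put equal amounts into reverse transcription, pooling domes if necessary. Include the usual no-template and no-reverse-transcriptase controls, and normalize to stable reference genes.

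Go ahead with your recipe and freeze the cDNA in aliquots for later plates.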